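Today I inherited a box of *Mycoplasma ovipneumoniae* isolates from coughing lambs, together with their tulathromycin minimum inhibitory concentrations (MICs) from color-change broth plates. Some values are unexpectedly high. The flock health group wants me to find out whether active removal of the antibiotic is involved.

Before comparing MICs with and without reserpine, I need a dose that leaves growth alone, since delayed acidification could masquerade as pump inhibition. In the related *M. hyopneumoniae*, the standard 20 µg/mL is itself inhibitory, yet 5 µg/mL can preserve growth and reduce some macrolide MICs hundreds of times over. That rests on few strains and may not transfer to mine. I'll try 0, 5, 10 and 20 µg/mL with equal solvent and no antibiotic, pick the highest that turns on time, and confirm by colony counts. If all doses lag, I'll dilute further.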